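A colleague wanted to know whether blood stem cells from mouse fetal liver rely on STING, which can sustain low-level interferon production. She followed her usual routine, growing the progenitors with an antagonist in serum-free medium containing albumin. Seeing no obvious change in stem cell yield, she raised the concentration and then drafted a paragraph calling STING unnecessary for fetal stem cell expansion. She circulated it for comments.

The paragraph should wait, because every dose shared the same weakness. With albumin present, progenitors tend to differentiate and fill the well with inflammatory cytokines. A requirement tied to tonic interferon signaling can go unnoticed against that background, and extra antagonist need not uncover it.

The missing experiment uses polyvinyl alcohol (PVA) medium without albumin, which keeps the culture less inflamed. She should divide each cell preparation between the two media and include antagonist and solvent wells in both. Her readout should be the absolute number of stem cells on day seven, expressed as a treated-to-solvent ratio. A paired test on the log ratios will show whether inhibition is stronger in PVA. Supernatant cytokines and lineage staining will show whether the environments actually differed.

Masking is not established for fetal cells or this target, so her original reading may survive. If yield also holds in PVA despite confirmed target inhibition, she can report no detectable requirement in either medium. If it drops, she should try another antagonist and measure unbound drug before crediting cytokine compensation.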